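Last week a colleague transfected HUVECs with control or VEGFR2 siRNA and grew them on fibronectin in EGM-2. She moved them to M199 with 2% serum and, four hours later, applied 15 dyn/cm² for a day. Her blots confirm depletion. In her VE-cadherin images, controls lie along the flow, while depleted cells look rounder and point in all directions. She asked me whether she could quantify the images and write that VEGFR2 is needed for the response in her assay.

A hasty write-up would count every cell as a replicate and overstate her certainty, but the reading itself is sound.

The result that would have worried me is normal alignment after VEGFR2 knockdown in EBM-2 with 2% serum. HUVECs in that medium orient and lengthen despite the knockdown, even though shear phosphorylates the receptor there. Her cells, however, went into M199 four hours before flow. In M199 both responses depend on VEGFR2, with or without growth supplements, and earlier growth in EGM-2 is fine. She has no hidden phenotype to chase and needs no second medium to support this claim.

I told her to go ahead with the usual analysis. She should fit ellipses to more than 500 cell outlines from at least five fields per channel, divide major axis by minor axis for elongation, and report parallel and perpendicular fractions separately. She can then compare channel summaries across her independent runs. If they bear out the images, her sentence stands, with the medium and shear stated.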